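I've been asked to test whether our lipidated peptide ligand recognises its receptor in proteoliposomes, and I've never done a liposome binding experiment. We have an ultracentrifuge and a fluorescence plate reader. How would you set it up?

I would use flotation with a fluorescent version of the peptide, labelled away from its binding residues and lipid. Liposomes float with bound ligand, leaving free peptide and aggregates below. Lipidated peptides bind bare membranes, so compare proteoliposomes with matched empty liposomes, each with and without a 100-fold excess of unlabelled, nonlipidated competitor.

Include about 0.2 mol% of a spectrally distinct lipid dye. Incubate 100 µL samples containing 0.5 mM lipid for an hour at room temperature, initially with 10, 100 and 1,000 nM peptide in low-binding tubes. Adjust to 30% sucrose, overlay with 25% sucrose and then a little buffer, and spin at about 200,000 g for one to two hours in a small swinging-bucket rotor. Include peptide alone to confirm that it stays down.

Collect top, middle and bottom fractions, add detergent to relieve quenching, and read both dyes in black plates against matched standards. Normalise peptide to recovered lipid. Recognition appears as extra binding to proteoliposomes that the competitor removes.

Check beforehand that your receptor concentration could give a detectable signal, allowing for perhaps half facing inward. If membrane binding swamps it, use more receptor per lipid, or test whether your unlabelled peptide displaces a known soluble fluorescent ligand.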